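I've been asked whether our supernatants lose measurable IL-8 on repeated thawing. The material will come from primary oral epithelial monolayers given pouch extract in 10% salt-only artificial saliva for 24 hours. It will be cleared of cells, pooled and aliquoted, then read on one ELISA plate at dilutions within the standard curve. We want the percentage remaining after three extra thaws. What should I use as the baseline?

Plate-to-plate drift would be the usual concern, but everything goes on one plate. What catches my eye is that no sample comes from untreated cells. A reference with activity of its own can hide an effect, as when mirror-image glucose, used as a control in worms, mimics ordinary glucose. And 5–20% salt-only saliva can raise IL-8 up to about 15-fold in these monolayers without affecting viability, so a product test needs its blank measured against medium.

To mislead me, though, that rise must enter a comparison of how cells responded. My aliquots all come from one cell-free pool. Saliva may well have induced much of their IL-8, but each starts with the same amount, whatever prompted its release.

I'll use once-thawed aliquots as the baseline, give the others three extra cycles, read them together, and report the percentage remaining.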